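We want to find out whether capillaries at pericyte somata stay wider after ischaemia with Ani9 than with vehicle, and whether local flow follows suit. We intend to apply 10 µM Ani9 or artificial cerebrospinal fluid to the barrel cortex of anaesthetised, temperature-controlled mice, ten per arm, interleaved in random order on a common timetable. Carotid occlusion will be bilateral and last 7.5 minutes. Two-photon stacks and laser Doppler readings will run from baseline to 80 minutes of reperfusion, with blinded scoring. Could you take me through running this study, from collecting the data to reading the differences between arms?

Data collection begins with a stable cranial window, a fixed Doppler probe away from large surface vessels, and a vascular dye. Pericyte somata should be identified with a label such as NG2-DsRed and chosen before occlusion. Diameter and flow are recorded before application and again after equilibration, with any drug solvent matched in the control fluid, so that an effect on resting tone is visible. Recording then continues through the 7.5 minutes of occlusion and at fixed times to 80 minutes of reperfusion, revisiting the same capillaries and monitoring blood pressure and breathing.

Prolonged anaesthesia could shift flow during this period. However, both arms share the same timetable and are randomly interleaved, so drift should affect them alike. To create a treatment difference, it would have to differ systematically between arms, which is unlikely with a local application. A sham arm would be needed only to assign the whole change from baseline to ischaemia, which is a separate question.

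Collateral supply also varies between mice, so the same occlusion can produce different depths of ischaemia. Randomisation makes this mainly a source of scatter, and the Doppler fall during occlusion will show whether the arms received comparable insults.

The study can proceed as planned. Lumen diameters at somata and Doppler flux should be expressed relative to each animal's baseline, with capillaries averaged within mice, and the arms compared over a predefined late window such as 60 to 80 minutes. Wider capillaries and higher flow with Ani9 would show that it lessens post-ischaemic narrowing and improves local perfusion, although arteriolar relaxation could contribute to the flow gain. Wider capillaries without higher flow would suggest a limit elsewhere or an effect too small for Doppler to resolve. Higher flow without wider capillaries would point to other vessel segments.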